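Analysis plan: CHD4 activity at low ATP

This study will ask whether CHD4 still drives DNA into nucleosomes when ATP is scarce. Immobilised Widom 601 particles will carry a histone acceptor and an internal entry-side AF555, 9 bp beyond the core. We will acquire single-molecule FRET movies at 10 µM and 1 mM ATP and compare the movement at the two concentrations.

Conventional scoring counts every rise and reset as motor action, which mistakes binding for ATP-driven movement. On these particles, ATP-free CHD4 gives roughly half the rise and resets about equally often. The entry dye also lessens sliding. Since laboratories' results disagree, we will test our preparation beside unlabelled nucleosomes in an identically stained native-gel sliding assay, treating a reproducible deficit as interference. We will also image enzyme-only and non-hydrolysable AMP-PNP controls. At each ATP concentration, the endpoint will be the rise in excess of both.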